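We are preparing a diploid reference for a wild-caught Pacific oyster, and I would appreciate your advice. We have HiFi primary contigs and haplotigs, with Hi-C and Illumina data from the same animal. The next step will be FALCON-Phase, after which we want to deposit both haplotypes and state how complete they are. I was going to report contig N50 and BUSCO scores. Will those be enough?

Haplotigs arise where an animal's two chromosome copies differ enough to be assembled separately. FALCON-Phase aligns them back to the primary contigs to define blocks, and its default placement removes ends left outside those alignments. N50 and BUSCO can look fine while heterozygous sequence goes missing. The loss can run to tens of megabases in the one cassava assembly where it is known, but HiFi oyster contigs might or might not be affected.

Build a k-mer database from your Illumina reads, and run Merqury on the primary contigs and haplotigs together. Record their summed length, their completeness and the heterozygous peak of missing k-mers. Phase with default settings and repeat these measurements on unzip-style output, as pseudohaplotypes would double the shared sequence. Account for haplotigs that were never placed, so you don't blame trimming for them.

Should unique k-mers drop out with the ends, edit coords2hp.py to place haplotigs in their entirety, and deposit that version after confirming recovery. Should the loss be slight or merely redundant, deposit the default version with these measurements.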